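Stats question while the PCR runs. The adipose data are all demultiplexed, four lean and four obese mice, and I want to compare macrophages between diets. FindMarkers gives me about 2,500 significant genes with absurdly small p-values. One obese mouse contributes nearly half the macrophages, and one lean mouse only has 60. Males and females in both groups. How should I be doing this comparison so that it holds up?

Use pseudobulk, with the mouse as the replicate. FindMarkers by default treats every cell as independent, which produces those tiny p-values and lets your biggest mouse dominate.

- Sum raw macrophage RNA counts per mouse with AggregateExpression, giving eight columns.
- In edgeR, run filterByExpr, TMM normalization and a robust quasi-likelihood fit with the design ~ sex + diet. Test diet at 5% FDR. DESeq2 is equally reasonable. You have too few mice for a useful sex by diet interaction.
- Keep all the cells from the large contributor, since normalization handles its depth and it now counts once.
- Keep the 60-cell mouse too, as that is usually enough. Check its library size and position on an MDS plot. If it looks noisy, use limma's voomWithQualityWeights.
- Plot top hits per mouse, and check that fold changes hold when you drop each of those two animals in turn.

Obesity also shifts macrophages toward lipid-associated Trem2 and Cd9 states, so an overall difference may reflect composition. Test subtype proportions with propeller, and repeat the pseudobulk within subtypes that have at least 10 to 20 cells per mouse.

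Expect a much shorter list. If little survives, run a gene set test such as camera across all tested genes, which can pick up modest, coordinated changes.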